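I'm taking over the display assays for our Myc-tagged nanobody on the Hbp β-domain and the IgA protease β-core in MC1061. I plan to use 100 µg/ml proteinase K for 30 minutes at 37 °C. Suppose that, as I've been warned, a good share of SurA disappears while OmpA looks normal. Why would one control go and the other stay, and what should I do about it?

The pattern itself is real. Under these conditions, cells with either fusion lose close to half their SurA and hardly any OmpA. Its cause is unsettled. The fusions might disturb the envelope enough to admit the enzyme, or washing and digestion might make the cells leaky. The reason OmpA escapes is also unresolved, so I won't write a mechanism into my report.

The cargo gives me only a partial clue. With Hbp's natural passenger, SurA drops by just a fifth or so, even with a construct that hampers growth. I therefore can't borrow a background value or predict one from how well the culture grows.

Fortunately, I can judge display without knowing the cause.

First, I'll divide each induced culture into a mock portion and a digested portion, handle them identically, and stop with PMSF.

Second, I'll load equal cell equivalents and blot those samples for Myc, OmpA and SurA. Each loss is one minus the ratio of digested to mock signal.

Third, I'll stain unpermeabilized cells with anti-Myc.

Fourth, if SurA drops substantially, I'll digest uninduced cells beside induced ones. Similar loss in both would point toward the procedure, while extra loss after induction would suggest that expression contributes. I'll try lower induction or milder digestion first, without counting on either to work.

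Finally, I'll set each fusion against its own SurA value. I expect the Hbp fusion to vanish almost entirely and to stain, which supports display despite the missing SurA. I expect the IgA protease fusion to track SurA and stay dark. That wouldn't prove it is inside, since the tag could be hidden and the location of the digested material is uncertain.

I'll sign off a construct as displayed only when its loss is clearly larger than SurA's and its cells stain, and I'll log anything else as not demonstrated.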